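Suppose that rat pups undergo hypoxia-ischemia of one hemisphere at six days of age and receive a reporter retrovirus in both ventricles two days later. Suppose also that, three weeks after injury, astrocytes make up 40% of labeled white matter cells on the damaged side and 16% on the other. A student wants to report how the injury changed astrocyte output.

1. Are there more labeled astrocytes?

There may not be, because the damaged side holds fewer labeled cells. Multiply 40/16 by R, the damaged-to-opposite ratio of labeled totals in that white matter. An increase requires R above 0.4.

2. What could the report safely say?

"Labeling is reduced, probably through progenitor depletion" is defensible alongside the totals. Dropping "probably," or claiming that cells switched fate, goes too far.

3. What should the student do?

Measure R at 48 hours after injection and at the endpoint. Using endpoint R, try sampling 1/R times as much damaged tissue, and report per-section counts beside percentages.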